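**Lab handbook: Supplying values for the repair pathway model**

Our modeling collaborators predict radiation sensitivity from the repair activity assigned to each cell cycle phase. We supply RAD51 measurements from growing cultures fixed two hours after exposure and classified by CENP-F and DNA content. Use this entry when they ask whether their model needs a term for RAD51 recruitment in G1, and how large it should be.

1. **Obtain a division-blocked measurement before sending a value.** Cells irradiated in G2 or mitosis can yield two damaged G1 daughters by fixation. Ordinary counts assign these to the wrong starting phase, even with a short EdU label.
2. **Treat sham and irradiated dishes with nocodazole or vehicle.** Begin one hour before exposure, initially at 50 ng/mL. Maintain it through every medium change until fixation, because arrest is reversible.
3. **Verify the drug's behavior.** Shams should accumulate mitoses without anaphases or telophases. Irradiated S/G2 cells should still form foci, or a loss could reflect suppressed recruitment.
4. **Remove cells that resemble G1.** Exclude early S cells using continuous EdU, along with mitotic and 4N cells.
5. **Supply the blocked irradiated fraction minus the blocked sham fraction.** Use about 200 G1 nuclei per condition from each of three experiments. A response seen only with vehicle does not justify a G1 term. Label the value as recruitment, since foci do not prove finished repair.
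6. **Use live tracking for long recoveries.** Extended mitotic arrest causes damage itself.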